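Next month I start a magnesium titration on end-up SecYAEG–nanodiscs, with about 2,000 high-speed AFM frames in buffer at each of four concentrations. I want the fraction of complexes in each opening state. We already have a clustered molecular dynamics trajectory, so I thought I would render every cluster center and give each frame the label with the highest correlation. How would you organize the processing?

I would replace the labeling step. A frame is collected line by line, so a moving complex contributes several poses to it. In simulations of your complex, this alone removes more than half of the correct exact-state assignments, although the simulated motion may be stronger than yours. Most labels remain close, but large errors become much more common.

Use your clusters to train a joint classifier and denoiser, which largely prevents these mistakes on images from the same simulator and structures.

1. Generate 6.4 million min–max-scaled clean/noisy pairs. Give each noisy line its own Gaussian offset from the starting pose (standard deviations 0.9 nm, 2.5° tilt, 5° rotation), and add 0–0.3 nm white noise.
2. Limit the offsets to 1.2 nm, 5° and 10°, raising these limits to cover your most distorted magnesium condition. Accuracy drops sharply far beyond them.
3. Train a vision-transformer autoencoder for 20 epochs on cross-entropy plus 100 times the mean squared error. Allow days of GPU time.

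Then subtract stage height, center and crop all four datasets, and calculate your fractions from the network's labels. For orientation, fit each assigned center to its denoised frame in 5° increments.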